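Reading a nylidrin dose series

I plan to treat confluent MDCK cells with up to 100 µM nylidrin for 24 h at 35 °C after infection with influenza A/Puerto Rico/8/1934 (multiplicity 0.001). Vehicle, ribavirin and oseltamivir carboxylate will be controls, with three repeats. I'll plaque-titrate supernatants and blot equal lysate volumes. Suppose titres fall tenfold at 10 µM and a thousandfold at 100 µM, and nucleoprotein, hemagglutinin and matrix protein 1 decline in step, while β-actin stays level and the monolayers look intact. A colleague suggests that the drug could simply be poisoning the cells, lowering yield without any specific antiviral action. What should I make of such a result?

Let's imagine that we called nylidrin antiviral and turned out to be wrong. The first suspect would be your colleague's: dead cells make no virus. To lose 90 percent of the yield at 10 µM and 99.9 percent at 100 µM through cell killing, though, we would expect obvious damage. We loaded equal lysate volumes, so lost cells would show up as lost actin, with no protein normalisation to conceal it. Level actin and intact monolayers argue strongly against that explanation.

What could those controls miss? Actin is long-lived, so cells could stay attached while their metabolism or translation slows. At a multiplicity of 0.001, we also compound any effect over roughly three replication cycles. A tenfold final drop needs only about a twofold loss per cycle, and a thousandfold drop needs about tenfold. The parallel fall in three viral proteins doesn't settle this, because anything that limits spread would produce it.

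So how likely is hidden sickness? We would need cells to lose about 90 percent of their productive capacity at 100 µM and still look normal after a day. Some stress at that dose is conceivable, but the effect is already clear at a tenth of the concentration, and the monolayer tolerates the whole range. General poisoning is therefore a poor explanation for the series, and we have no observation pointing towards it.

We should read this as real, dose-dependent inhibition of influenza replication in MDCK cells, with about 90 percent inhibition at 10 µM and no gross toxicity. An ATP viability series on uninfected cells, matched for medium, temperature and time, would put a number on the selectivity, and I would expect it to support this reading. We cannot yet say whether the target is viral or cellular, or which step is blocked, so a single-cycle time-of-addition experiment is the useful next move.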